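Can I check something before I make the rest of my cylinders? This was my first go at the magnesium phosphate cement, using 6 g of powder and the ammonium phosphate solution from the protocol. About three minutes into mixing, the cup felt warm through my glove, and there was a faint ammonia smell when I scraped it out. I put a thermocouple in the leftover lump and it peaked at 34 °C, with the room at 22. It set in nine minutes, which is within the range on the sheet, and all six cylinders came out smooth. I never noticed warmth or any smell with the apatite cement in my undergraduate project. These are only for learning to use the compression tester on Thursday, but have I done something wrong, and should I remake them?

You haven't done anything wrong, and there's no need to remake them. Magnesium phosphate cements set by a fast acid-base reaction that gives off heat, so 34 °C from a 6 g mix is unremarkable. A faint smell is normal too, because the alkaline powder releases a little ammonia from the solution. Your apatite cement would have released its heat much more slowly, and probably contained no ammonium.

Make the rest the same way, with good ventilation. Keep the batch size and powder-to-liquid ratio the same, since larger mixes get hotter and set faster. If you need more time to fill the moulds, chilling the solution helps, though you should then do that for every batch you want to compare.

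Before Thursday, sand the ends flat and parallel on fine abrasive paper, as uneven ends give low, scattered strengths. Measure each cylinder's diameter and height, and note its age and whether it is wet or dry. If the protocol doesn't specify a crosshead speed, 1 mm/min is usual. Peak force in newtons divided by cross-sectional area in square millimetres gives the strength in MPa. Check that the load cell has enough capacity, and use your least tidy cylinder for the first run.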